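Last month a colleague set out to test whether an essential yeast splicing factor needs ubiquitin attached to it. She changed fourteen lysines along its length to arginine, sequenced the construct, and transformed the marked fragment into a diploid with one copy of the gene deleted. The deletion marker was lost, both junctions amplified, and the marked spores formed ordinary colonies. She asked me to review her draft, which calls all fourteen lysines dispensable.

I recommend sequencing the whole gene from those haploids before keeping that claim. She should use genomic DNA from descendants of several independent transformants and confirm every arginine codon, paying particular attention to those near fragment ends or distant from the marker.

Her controls establish what went into the cells and where the marker landed. During integration, however, the intact homolog offered wild-type sequence that could have restored some lysines without disturbing either junction. A restored lysine might be all the protein needs, so healthy colonies are exactly what this error would produce. How often it happens is poorly known, and only her own reads can settle it for these strains.

Any restored lysine should be reported as untested, with no suggestion that its return proves importance. If she cannot obtain a complete integrant, she should introduce the allele with its own promoter on a centromeric plasmid, sporulate, and select deletion haploids carrying it. After resequencing, she can compare their growth with that of haploids carrying the wild-type gene on that vector.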